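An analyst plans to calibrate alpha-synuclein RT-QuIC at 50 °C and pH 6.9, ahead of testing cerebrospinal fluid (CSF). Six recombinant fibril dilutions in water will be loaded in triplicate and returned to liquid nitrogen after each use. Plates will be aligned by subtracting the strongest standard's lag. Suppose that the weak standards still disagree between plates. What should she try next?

Subtracting one value assumes that all references move together. When repeated handling alters some more than others, the curve changes shape, and no common offset restores it.

Freeze-thawing can do this to water-diluted fibrils, possibly by fragmenting them. Lags shorten after one cycle and further after five, chiefly at low concentrations. Later plates would therefore understate weak unknowns.

She should run whole series together after zero, one and five cycles, in water and CSF, and compare slopes across three independent experiments. If freezing is the cause, the water curves should flatten, with no obvious change in CSF. For patient work, she should dilute single-use stock into seed-negative CSF. As this fluid can itself quicken or delay seeding, depending on the laboratory, she should spike several donors' CSF beside water and regard cross-donor quantities as approximate.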